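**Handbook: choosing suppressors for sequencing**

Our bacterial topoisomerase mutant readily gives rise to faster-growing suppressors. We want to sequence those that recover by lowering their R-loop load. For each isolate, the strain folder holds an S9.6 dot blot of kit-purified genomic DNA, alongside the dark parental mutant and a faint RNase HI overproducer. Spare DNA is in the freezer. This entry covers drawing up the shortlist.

Picking the faintest spots may merely select isolates with less double-stranded RNA. It survives RNase A, binds S9.6 and can also decline with RNase HI overproduction, so that control cannot validate the ranking.

1. Give two 300 ng aliquots of every sample about 2 units of RNase III each, to destroy this RNA.
2. Include RNase H in one, to identify hybrids.
3. Incubate for three hours at 37°C, purify and blot together, so spots are comparable.
4. Subtract each nearly blank double digest from its partner. Shortlist the smallest differences, because only that difference represents hybrid.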